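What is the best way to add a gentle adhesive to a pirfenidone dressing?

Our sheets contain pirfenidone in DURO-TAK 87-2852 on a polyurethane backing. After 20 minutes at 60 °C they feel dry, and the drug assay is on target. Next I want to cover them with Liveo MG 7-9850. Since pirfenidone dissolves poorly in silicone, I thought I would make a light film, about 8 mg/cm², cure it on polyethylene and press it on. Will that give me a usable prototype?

Put the silicone on while it is still liquid and cure it on your sheets. A film cured beforehand attaches weakly to this acrylic and can stay stuck to the skin when the dressing is lifted.

Dry the sheets further first, because feeling dry does not establish the under 1% residual solvent needed for a dependable cure. Start at 80 °C for an hour, verify the solvent level, and check that the matrix is uniform.

Also raise your target to 15–20 mg/cm². Even 10 is borderline for delamination. Poor solubility alone is no reason to go thin, as pirfenidone release should change little between 10 and 20 mg/cm². Support for that is slim, so compare release at two coat weights yourself.

Mix equal parts, remove the bubbles, and draw the silicone over the cooled, secured sheet within half an hour. Give it 20 minutes at 80 °C, then cover it with low-density polyethylene. Confirm the coat weight from punched discs, repeat the drug assay, and try a press-and-peel test. If gel rubs off or transfers, look again at solvent, thickness and cure.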